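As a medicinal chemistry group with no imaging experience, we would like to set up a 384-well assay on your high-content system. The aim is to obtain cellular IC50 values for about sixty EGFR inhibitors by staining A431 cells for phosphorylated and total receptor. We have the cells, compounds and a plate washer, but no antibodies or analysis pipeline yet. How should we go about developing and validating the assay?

I'd measure inhibition of EGF-stimulated phosphorylation, co-staining with rabbit anti-pY1068 and a mouse antibody against the extracellular domain, both validated for immunofluorescence.

1. Seed about 3,000 cells per well in optical plates, let them attach, and serum-starve overnight.
2. Titrate antibodies and EGF, choosing roughly its EC80.
3. Add compounds for one hour (ten threefold dilutions, duplicates, matched DMSO), then EGF for five minutes.
4. Fix in 4% formaldehyde for 15 minutes, permeabilize with 0.1% Triton, block with BSA and stain. Wash gently.
5. Image four fields at 10x. In CellProfiler, segment using Hoechst and total EGFR, then fit background-subtracted phospho/total well medians.
6. Require Z′ above 0.5 (DMSO versus 10 µM erlotinib) and reference IC50s within threefold across three days.

Keep preincubation constant, because covalent inhibitors' IC50s fall with time.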